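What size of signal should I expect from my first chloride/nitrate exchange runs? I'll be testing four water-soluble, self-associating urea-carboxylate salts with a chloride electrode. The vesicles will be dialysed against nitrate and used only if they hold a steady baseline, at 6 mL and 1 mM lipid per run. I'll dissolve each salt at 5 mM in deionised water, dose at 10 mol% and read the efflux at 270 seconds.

Most newcomers worry about leaky vesicles, but your baseline requirement already excludes those. The difficulty in forecasting is that you are dosing from a concentrate of molecules that stick to one another. A clear solution tells you little about how they are organised, and equal amounts from different solvents need not act equally on a membrane.

That reasoning doesn't say which solvent is better. It is simply a known feature of this family that salts giving modest efflux from DMSO can give no significant electrode response from plain water. Your traces may therefore resemble the blank even if the compounds can transport. Your dose is also low, since active members tend to need more than 15 mol% for half-maximal release of the trapped chloride.

I wouldn't promise flat lines, because labs have had mixed outcomes. The phenylalanine-based salts also show similar potency from DMSO and 95:5 water/ethanol in a pH-gradient assay, and why that case differs is an open question.

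For a better chance of a signal, start with 5 mM stocks in neat DMSO. Pipette 120 µL into the stirred suspension with no intermediate dilution in buffer, giving 10 mol% and about 2% solvent. Increase the volume until matched blanks show troublesome leakage. Find out whether the solvent matters for you by repeating two salts from water and water/ethanol, keeping dose and vesicle batch fixed. Give stock solvent and concentration with every potency, and rerun from DMSO anything that looks silent from an aqueous stock.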